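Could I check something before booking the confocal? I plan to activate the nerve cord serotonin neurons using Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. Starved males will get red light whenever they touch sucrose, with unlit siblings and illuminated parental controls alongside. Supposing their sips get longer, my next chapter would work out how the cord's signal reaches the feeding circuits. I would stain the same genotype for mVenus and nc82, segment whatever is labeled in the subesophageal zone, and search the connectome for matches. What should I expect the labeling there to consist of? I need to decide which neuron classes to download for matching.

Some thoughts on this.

What would put label in the subesophageal zone? If the intersection is confined to the cord, it should be axons of ascending neurons, with no cell bodies in the brain. But does this genotype ensure that?

I need to follow the logic. The tsh-LexA drives Flp, which cuts out Gal80. That excision is permanent and passes to daughter cells. So a neuron is labeled if it expresses Trh-Gal4 now and it, or any ancestor, once expressed enough tsh-LexA. The reputation of tsh as a trunk marker describes its main expression pattern. It does not promise silence in every head lineage throughout development. Even brief or weak activity could unlock brain serotonin neurons for life.

Are there candidates nearby? Yes. The subesophageal zone has its own serotonergic neurons with local arbors, and it develops right beside the thoracic segments. Could incomplete excision explain extra label instead? No, that would remove cells from the pattern. Could sensory axons contribute? Possibly, but they would also need Trh-Gal4 activity, so I rank them lower.

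Would the behavioral controls expose the problem? They test for effects of light and genetic background, but not where the activated cells sit. Red light reaches the head too. Longer sips could therefore come from neurons already within the feeding circuits, with no signal from the cord at all.

I would expect a mixture that may well include substantial arbors from resident serotonin neurons alongside any ascending axons. I am sure about the permanence of the excision, but less sure how much brain label these lines will give.

Download the subesophageal serotonergic classes, including local, projection and efferent cells, as well as ascending neurons. Before segmenting, image several brains with the cord attached and trace each arbor to a cell body or through the neck. If brain cell bodies are labeled, the sip effect cannot yet be assigned to the cord.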